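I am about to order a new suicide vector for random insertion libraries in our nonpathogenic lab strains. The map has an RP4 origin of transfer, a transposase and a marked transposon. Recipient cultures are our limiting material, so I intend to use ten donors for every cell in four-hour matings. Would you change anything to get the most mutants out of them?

Yes, add RP4 trbK to the transposon, with a promoter and ribosome-binding site your recipients can use. As drawn, the vector cannot stop donors from mating with one cell over and over, which can kill your scarce recipients. TrbK made from the arriving DNA limits those repeat encounters.

Order both versions, because the benefit varies by host. Try each in triplicate at equal numbers and at your tenfold excess, using identical recipient inputs for four hours. Select against donors, measure survival relative to recipients incubated alone, and scale up whichever gives the largest absolute mutant count.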